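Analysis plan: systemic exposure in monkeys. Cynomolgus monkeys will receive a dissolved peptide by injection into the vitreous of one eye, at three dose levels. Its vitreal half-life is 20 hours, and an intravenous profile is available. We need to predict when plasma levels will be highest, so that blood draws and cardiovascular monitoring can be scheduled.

Peptide leaving the vitreous may pass through a nearly equally slow stage before reaching blood, so direct transfer alone could schedule monitoring too early. We will simulate both direct transfer and vitreous → transit → plasma, setting the transit exit rate to one-third, one and three times the vitreal rate. Because findings vary and some drugs peak early, we will check timing by sampling densely from the first hour through 60 hours, continuing to 120. We will then fit the transit rate to those plasma data, fixing the measured vitreal and intravenous rates.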